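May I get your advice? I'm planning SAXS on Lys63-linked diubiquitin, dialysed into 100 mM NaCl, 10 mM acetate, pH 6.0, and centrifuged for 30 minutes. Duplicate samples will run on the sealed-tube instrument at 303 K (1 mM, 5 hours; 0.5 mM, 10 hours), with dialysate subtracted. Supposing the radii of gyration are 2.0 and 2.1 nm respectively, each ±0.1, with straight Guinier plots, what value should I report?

The Guinier slope gives the radius of gyration averaged over everything in solution. Aggregates push it up and usually curve the lowest-angle points, while repulsion between molecules pushes it down at higher concentration. Agreement across concentrations and straight plots are therefore what you want to see.

Five to ten hours at 303 K does make me think about damage. But a sealed tube delivers several orders of magnitude less flux than a synchrotron, so the long exposure mostly makes up for a weak beam, and ubiquitin is very stable at this temperature and pH. Appreciable aggregation should give a low-angle upturn and a clearly larger radius in the ten-hour run. You have straight plots and a difference of only 0.1 nm, within the combined uncertainty of about 0.14 nm, so I see no sign of it.

I'd report 2.1 ± 0.1 nm from the 0.5 mM sample, where interparticle effects are smaller, and state that the 1 mM value of 2.0 ± 0.1 nm agrees within error.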